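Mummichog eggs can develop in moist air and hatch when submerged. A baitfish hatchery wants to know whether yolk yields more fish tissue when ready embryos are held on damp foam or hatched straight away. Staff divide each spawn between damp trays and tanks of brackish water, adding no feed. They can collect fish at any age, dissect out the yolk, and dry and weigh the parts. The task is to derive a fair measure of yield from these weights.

A larva's dry mass includes everything it has retained, whatever the source. An embryo on a tray cannot reach outside particles, but a hatchling with a functioning mouth and gut can. In seemingly clean water, larvae may be full of foreign matter and voiding feces within two days, while unhatched siblings still carry abundant yolk.

Write L for dry yolk lost, T for tissue built from yolk, D for tissue built from swallowed food, and U for undigested gut contents. The desired yield is T/L, but the measured gain is G = T + D + U. With f = (D + U)/G, we have T = (1 − f)G, so

G/L = (T/L) × 1/(1 − f).

If food supplied a third of the gain, the tanks' yield would be overstated by half. Dissection can remove U but never D. We therefore need an interval in which neither has arisen, and must look inside the fish to find it.

First, sample every spawn at division, then sample trays and tanks at equal ages, including several times in the first two days.

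Second, and most importantly, view and photograph each fish from below under magnification, opening opaque abdomens. Rate yolk, foreign contents and feces independently, with tray embryos as the standard.

Third, end the usable interval at the last sample before ingestion. To extend it, try rinsed hatchlings, filtered water and frequent container changes, and repeat the inspection.

Fourth, divide dry tissue gain by dry yolk loss over that interval for each spawn and treatment, counting gut contents in neither.

Fifth, ask whether any size lead predates ingestion. If it does not, or guts could not be examined, conclude only that fish grew more in water, through yolk use, incidental feeding or both.

If mouths and guts stay nonfunctional throughout, f is zero. Otherwise its size is unknown. The concern comes from qualitative observations of frog larvae, and the inspections will reveal whether these fish also swallow material.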